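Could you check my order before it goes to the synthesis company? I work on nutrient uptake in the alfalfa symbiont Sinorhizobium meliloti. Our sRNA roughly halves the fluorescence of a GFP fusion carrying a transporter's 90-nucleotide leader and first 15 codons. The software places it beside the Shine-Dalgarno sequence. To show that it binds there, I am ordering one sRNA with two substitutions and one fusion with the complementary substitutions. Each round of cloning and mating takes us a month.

Hold the order until you know how many places that stretch of sRNA can bind. If it uses two, your substitutions will disrupt both while your fusion repairs just one, and a correct prediction could look wrong.

1. Take the 10–15 sRNA nucleotides around the substitutions and search your whole insert for complements, allowing G-U pairs. Rerun the software with its favorite site masked, then look by eye. Keep weak hits, even far from the ribosome-binding site.
2. Sketch each duplex and mark the bases facing your substitutions. Choose changes that restore every duplex while preserving the Shine-Dalgarno core, start codon and local fold.
3. If there are two candidates, order three altered fusions: one for each site and one carrying all four changes.
4. Measure these and the original with empty vector, normal sRNA and altered sRNA. Divide each fusion's empty-vector fluorescence by its fluorescence with sRNA, since the edits may shift its baseline.

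If only the four-change fusion reverses its preference, both sites contribute. Confirm that reversal by gel shift. If the search finds nothing else, send your order as it stands.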